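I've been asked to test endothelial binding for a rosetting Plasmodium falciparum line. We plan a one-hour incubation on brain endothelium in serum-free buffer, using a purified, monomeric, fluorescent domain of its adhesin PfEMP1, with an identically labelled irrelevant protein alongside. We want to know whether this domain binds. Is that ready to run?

The obvious worry is a sticky dye, but the irrelevant protein covers that.

What makes me pause is an adhesin with another possible partner. Anything already wrapped around a binding site can make it seem absent. Antibodies can miss a protein's precursor in fixed vesicles, for instance, possibly because folding or a partner conceals their target.

That needs something to do the covering. With whole parasites, rosetted red cells probably do it, and purified mature stages just clump together. There I would add unpurified rings overnight, before rosettes form, and wash by gravity from an inverted slide, checking against the short assay because labs' results are mixed.

But my wells receive a monomeric protein and no red cells at all. Nothing can form a rosette, so an early start has nothing to prevent. I'll run the one-hour incubation as written.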